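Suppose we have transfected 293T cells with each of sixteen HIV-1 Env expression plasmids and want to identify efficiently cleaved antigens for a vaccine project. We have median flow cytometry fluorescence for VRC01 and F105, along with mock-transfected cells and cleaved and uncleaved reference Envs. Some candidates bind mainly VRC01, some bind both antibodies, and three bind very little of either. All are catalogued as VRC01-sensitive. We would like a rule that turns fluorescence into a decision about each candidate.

An antibody's signal depends on both how much Env is present and how accessible its epitope is. At a fixed antibody concentration, approximately,

F = B + k × E × A,

where B is background, k is a detection constant, E is surface expression and A is accessibility. Subtracting mock leaves S = k × E × A.

Dividing S(VRC01) by S(F105) cancels E, and tracks cleavage as long as VRC01 binds freely. But the 197 glycan can shield the CD4 binding site and push both signals toward zero. A plentiful, cleaved Env then yields noise divided by noise. Neutralization is a different measurement and can persist despite marginal staining.

We therefore need a denominator that depends little on either cleavage or that site. The procedure follows.

1. Measure E with 2G12 and PGT121, trying both because isolates may lack one epitope.
2. Titrate cleavage-dependent PGT151 and PGT145, and non-neutralizing F105, b6 and 39F. PG9 is no substitute for PGT145, since it can bind uncleaved Env.
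3. Compute N = S(antibody) / S(marker) for each. Expression now cancels against a measurable quantity. Take cutoffs from the references, using the same marker.
4. Retain candidates with high PGT151 and low non-neutralizing N, whatever VRC01 shows. Reject those with high non-neutralizing N, and call those low in both unresolved. PGT145 adds support, but its epitope may be missing.
5. Because low A can mean hidden or absent, compare retained and unresolved candidates with their cleavage-defective mutants. Non-neutralizing binding should rise, perhaps modestly, at unchanged expression.
6. Because A reflects shape, verify cleavage directly. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that binds it, and look for gp120 with little gp160 beside an uncleaved control.

The supporting evidence is narrow and gives no failure rate for the simple ratio, so the blots must settle our three dim candidates.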